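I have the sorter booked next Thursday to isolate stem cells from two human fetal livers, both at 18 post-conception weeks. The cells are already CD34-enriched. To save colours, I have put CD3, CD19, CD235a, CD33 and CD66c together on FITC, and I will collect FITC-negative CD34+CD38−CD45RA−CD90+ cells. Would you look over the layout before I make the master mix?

Take CD66c and CD33 out of the FITC pool for now. Both stain a large part of the fetal liver CD34+ compartment at this age, possibly most of it, so your gate could send wanted cells to waste. Pooling would conceal which antibody was responsible.

Before Thursday, stain an aliquot from each liver with the lineage antibodies on separate colours, alongside your stem cell panel and CD49f. Use Fc block, include adult blood mononuclear cells for brightness comparison, and place cutoffs using fetal fluorescence-minus-one tubes. The tallest peak need not be negative.

Gate live CD34+CD38−CD45RA−CD90+CD49f+ singlets without any lineage exclusion. For each antibody, divide the number above its cutoff by the total in that gate. This is the fraction you would throw away, and the antibody belongs in the pool only if it is negligible in both livers.

There is too little evidence to predict your exact loss, and staining cannot tell you whether those cells engraft. If the overlap is substantial, collect them and record both markers by index sorting.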